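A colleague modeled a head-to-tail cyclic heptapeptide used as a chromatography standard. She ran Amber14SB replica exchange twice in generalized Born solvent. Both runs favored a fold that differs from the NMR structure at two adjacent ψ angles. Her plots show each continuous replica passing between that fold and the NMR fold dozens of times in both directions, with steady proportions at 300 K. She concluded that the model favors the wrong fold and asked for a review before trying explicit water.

The usual approach is to blame the model once repeats agree, and its flaw is that repeats face identical barriers. A small ring can stay stuck in every Amber14SB run, even with a 455 K ceiling, when escape needs a concerted flip of adjacent ψ angles. The sign is that transitions are missing or go only one way. One would then test more heat, a second sampler and altered torsion terms, and combine protocols to predict the structure.

Here, however, the very angles that distinguish the folds switch repeatedly in both directions. They do so within continuous replicas, so the switches are not merely exchanges of coordinates between temperatures. The room-temperature proportions are also stable. The simulation reaches the experimental fold easily and gives it too little weight.

Her conclusion stands, and no extra trapping tests are needed. She should report the populations with block-averaged errors and calculate ΔG = −RT ln(p_NMR/p_other). She can then try explicit water with Amber14SB unchanged, since either the solvent or the force field could be responsible for the preference.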